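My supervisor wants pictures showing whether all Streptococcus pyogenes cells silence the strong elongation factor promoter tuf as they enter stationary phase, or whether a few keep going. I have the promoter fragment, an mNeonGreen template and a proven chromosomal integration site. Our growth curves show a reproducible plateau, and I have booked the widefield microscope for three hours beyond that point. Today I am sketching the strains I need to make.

The decisive step is to end codon-optimized mNeonGreen with the full S. pyogenes ssrA tag, its last three residues changed to LDD, followed by a stop. I would ordinarily reach for ASV, but at single copy in this organism it leaves almost nothing to photograph. LDD remains visible and, although often labeled stable, roughly halves in three hours. Untagged protein would barely fade.

I also need untagged and promoterless strains at that locus. Using RPMI-based defined medium, 100× and about 300 ms, I will first verify that growing cells clearly exceed background, because this guidance has been little tested across promoters.

If my strain is susceptible, I will calibrate in exponential phase with 100 µg/mL spectinomycin against water. After background subtraction, k = −ln(F(t)/F(0))/t, and ln(2)/k gives the half-life.

Then I will photograph cells during growth, at the plateau and hourly, expecting silent ones to finish about half as bright. A second translation block at the plateau will show whether any bright stragglers are still making protein or simply clearing it slowly.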